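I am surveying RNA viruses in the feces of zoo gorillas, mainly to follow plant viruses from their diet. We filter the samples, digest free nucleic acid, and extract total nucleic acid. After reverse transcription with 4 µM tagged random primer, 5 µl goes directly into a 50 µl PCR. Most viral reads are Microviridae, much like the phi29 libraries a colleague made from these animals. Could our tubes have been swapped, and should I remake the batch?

Calling this a swap could make you discard good libraries and then get the same result again. Your protocol can recover single-stranded DNA phages without a second-strand step, at shares rivaling phi29.

Your extract contains DNA, which reverse transcriptase can copy, and single strands are easily primed. Up to 4 µM × 5 µl / 50 µl, or 0.4 µM, of tagged primer also reaches your PCR, where it plausibly supplies the second tag.

First, look for your tag on the raw Microviridae reads, which would tie them to your preparation. Then map to your assemblies plus gut and RNA virus references, including plant viruses. Summarize each animal with and without Microviridae and Caudoviricetes. If RNA coverage is inadequate, try DNase on an aliquot after extraction, since the earlier digestion spared DNA inside capsids.

Experience differs among labs, and the limited evidence concerns human stool, so check your workflow with known single- and double-stranded DNA spike-ins. Matching your colleague's profile does not establish that Microviridae truly dominate these animals.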